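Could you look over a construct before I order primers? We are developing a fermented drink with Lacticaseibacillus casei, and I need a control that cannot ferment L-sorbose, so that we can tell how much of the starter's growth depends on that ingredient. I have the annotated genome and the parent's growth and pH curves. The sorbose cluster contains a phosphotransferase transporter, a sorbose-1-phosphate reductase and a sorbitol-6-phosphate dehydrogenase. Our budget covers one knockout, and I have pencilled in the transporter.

I would switch to the reductase, after searching your genome for substitutes. Your starter has many phosphotransferase systems, and one might keep the pathway supplied after the dedicated transporter is gone. I am extrapolating from limited E. coli evidence, so follow growth and acidification for 72 hours in both strains, with and without sorbose.

Divide the knockout's growth-curve area with the sugar by its area without. Allowing for replicate scatter, above one suggests residual fermentation, while below one means sorbose inhibits your control. In that case, seek a dose that helps the parent without hurting the knockout.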